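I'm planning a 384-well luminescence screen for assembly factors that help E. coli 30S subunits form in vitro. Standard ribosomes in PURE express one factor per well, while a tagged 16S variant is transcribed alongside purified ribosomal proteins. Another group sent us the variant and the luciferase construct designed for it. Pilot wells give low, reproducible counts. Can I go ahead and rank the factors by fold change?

Test the borrowed reporter against your native ribosomes before screening. Orthogonal Shine–Dalgarno (SD) sites do not behave alike in every lab, and leak ranges from unmeasurable to around 10% of ordinary expression. Any light from native ribosomes compresses fold changes and can bury real helpers.

Set up a small plate with native or engineered subunits, each given either the borrowed reporter or normal-SD luciferase, plus blanks without 16S. In native wells, borrowed counts divided by normal counts give leak. For the borrowed reporter, engineered counts divided by native counts give discrimination. Proceed if leak is at background and discrimination is high.

If it leaks, you could complement the standard strong SD on luciferase and the anti-SD on your 16S. Check antiparallel pairing, retain the distance to the start codon and supplement bS1. This can reach assay background, roughly 2%, but repeat the plate, because some pyrimidine-rich sites translate well.

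Leave normal SDs on the factor genes. New subunits may read those too, as the screen only needs native ribosomes to ignore luciferase.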